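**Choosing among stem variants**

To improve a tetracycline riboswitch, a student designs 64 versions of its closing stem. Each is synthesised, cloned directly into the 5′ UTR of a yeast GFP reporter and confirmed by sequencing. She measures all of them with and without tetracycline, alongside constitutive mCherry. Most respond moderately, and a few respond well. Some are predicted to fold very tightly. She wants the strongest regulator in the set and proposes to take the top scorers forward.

Her ranking can be used as it stands. Strong regulators can go missing when a library first passes through Capture-SELEX, which washes away RNAs whose folds hide the docking sequence. That loss is the reason for adding a column selection. These variants went straight from synthesis into yeast, and every one was measured, so tight folding excluded none. She should normalise GFP to mCherry, divide the value without tetracycline by the value with it, and confirm the leaders by retransformation, dose response and specificity tests.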